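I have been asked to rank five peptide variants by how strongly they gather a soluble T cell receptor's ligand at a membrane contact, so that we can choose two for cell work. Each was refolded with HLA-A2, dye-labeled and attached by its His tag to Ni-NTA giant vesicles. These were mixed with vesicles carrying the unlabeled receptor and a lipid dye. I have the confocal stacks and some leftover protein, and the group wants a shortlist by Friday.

My first thought is to average every bright junction, but I need to know what each one joins. Class I peptide-MHC prepared this way can stick vesicles together and accumulate between them without a receptor. If that varies among refolds, I could end up ranking stickiness.

So I need each preparation imaged alone at the original loading. CD58 alone will be my negative control, since it stays evenly spread, and CD2 vesicles mixed with CD58 vesicles my positive.

From background-subtracted means, I will calculate R = I(contact) / [I(free A) + I(free B)]. Mere overlap gives 1, which a lipid dye should confirm. I want at least three preparations per variant.

In the existing stacks, the lipid dye identifies receptor vesicles, so I can score ligand–receptor and ligand–ligand pairs separately. Each variant's receptor value goes beside its own baseline, and I will flag any ranking that baseline differences might explain.

Self-binding has been reported by only one laboratory, so I cannot borrow a number for it. Nor will I reject a variant for showing it, because such preparations can still be recognized specifically.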